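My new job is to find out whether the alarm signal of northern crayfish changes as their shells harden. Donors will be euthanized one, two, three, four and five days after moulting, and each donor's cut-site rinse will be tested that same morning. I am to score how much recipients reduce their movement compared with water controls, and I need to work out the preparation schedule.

Each day's donor is itself the treatment, and its rinse gets used straight away. If I needed the same stimulus for weeks, daily killing could waste animals, since this rinse still reduces movement after about a month at −20°C, even diluted to one donor per 10 L. Labs disagree on that, so I would first check my dose against fresh rinse and water.

Here, though, every post-moult stage needs its own donors, and freezing would spare none. I'll prepare fresh rinse each morning as planned.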